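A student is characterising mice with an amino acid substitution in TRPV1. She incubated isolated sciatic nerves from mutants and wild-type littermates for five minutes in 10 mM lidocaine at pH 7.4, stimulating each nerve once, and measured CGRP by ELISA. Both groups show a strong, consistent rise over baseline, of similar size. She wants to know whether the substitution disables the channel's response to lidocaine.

**When can matching release conceal a disabled channel?**

This happens around 30 mM lidocaine, where wild-type release drops and a route needing neither TRPV1 nor TRPA1 appears, partly fed by stored calcium.

**Could that explain her result?**

It could not, because she used 10 mM. At that concentration, a nerve without working TRPV1 would lose roughly nine tenths of its response.

**What should she conclude?**

She can compare baseline-subtracted values with a Mann–Whitney test and read them at face value. The mutant channel still supports release, although a modest impairment remains possible.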